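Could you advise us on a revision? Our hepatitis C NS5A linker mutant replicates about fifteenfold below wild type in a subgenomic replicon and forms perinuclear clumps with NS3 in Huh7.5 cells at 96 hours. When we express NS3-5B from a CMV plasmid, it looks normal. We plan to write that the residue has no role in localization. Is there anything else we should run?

Yes. Your plasmid shows only no detectable difference in that expression system. Return to the replicon and add two similarly impaired domain II mutants. Confirm comparable NS5A levels and replication, calculated as 96-hour over four-hour luciferase, relative to wild type. Image them together with your mutant, wild type and a polymerase-dead control, measuring punctum distances from the nucleus per cell.

If only yours clumps, poor replication alone cannot explain it. If the matched mutants also clump, specificity remains unproven. Reports from different labs conflict, so confirm the pattern in independent experiments.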